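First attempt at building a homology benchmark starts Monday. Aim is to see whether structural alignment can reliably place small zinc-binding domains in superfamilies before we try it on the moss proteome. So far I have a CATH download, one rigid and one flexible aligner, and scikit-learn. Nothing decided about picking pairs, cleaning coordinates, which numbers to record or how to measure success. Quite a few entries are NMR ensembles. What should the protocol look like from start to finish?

Build the benchmark around the eventual task, with each query searching a reference library and receiving a superfamily or no assignment.

1. Fix the CATH release and take S35 representatives of roughly 25 to 100 residues. Identify zinc sites from the original PDB entries, since domain files generally omit metals. Keep superfamilies with at least five representatives as queries.
2. Trim to domain boundaries, keep one alternate conformation, and remove waters and hydrogens. For NMR ensembles, take the model closest to the others and trim termini varying by more than about 3 Å, preserving zinc ligands.
3. Align all against all with both programs. Positives share a superfamily. Report negatives with the same topology separately from easier ones with different topologies, and flag suspected relatives across superfamilies.
4. Record native score, TM-score normalised by each length, RMSD, aligned length, coverage, sequence identity, hinge count and matched zinc ligands. For the flexible aligner, keep its residue matches but recompute RMSD from one rigid fit of the original Cα coordinates, without outlier rejection, and judge it together with aligned length. Bending lowers decoy RMSD too, even when hinges are penalised. Rank failed alignments last rather than dropping them.
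5. Choose scores and thresholds using five-fold GroupKFold by query superfamily, keeping test superfamilies out of both sides of training pairs. Random pair splits leak, and the usual TM-score cutoff of 0.5 is unreliable at this size.
6. Make your main measure the fraction of queries correctly assigned at a threshold trained for 95% precision, excluding self hits. Also report achieved precision, top-hit accuracy and precision-recall curves, bootstrapping superfamilies for intervals.
7. Repeat with each query's superfamily removed from the library to measure false assignments of novel domains.
8. Run HHsearch or HMMER as a baseline to see what structure adds.
9. Test AlphaFold models of known members, trimming ends below pLDDT 70, since your moss inputs will probably be predictions without zinc.

On Monday, push five superfamilies through everything and inspect twenty superpositions by eye. Prefer the rigid aligner unless the flexible one clearly wins, testing it with and without rigid rescoring, which can penalise hinged relatives and may not help against same-topology negatives. If neither aligner suffices, combine structure score, ligand matching and sequence score by logistic regression.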